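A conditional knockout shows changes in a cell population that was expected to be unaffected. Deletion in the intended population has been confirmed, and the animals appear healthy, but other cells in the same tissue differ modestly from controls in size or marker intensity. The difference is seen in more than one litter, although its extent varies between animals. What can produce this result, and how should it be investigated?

My first suspicion would be Cre activity outside the intended population, since patchy recombination readily explains variation between animals. Confirming deletion in the target cells does not establish that other cells were spared. I would consider these causes, in order:

- Cre may have acted in the affected cells or their precursors. Sort them and test for the recombined allele, or look in sections for loss of the protein or floxed exon. Test an unrelated tissue too, to catch germline deletion. The remedies are a more specific or inducible driver or, for germline activity, transmitting Cre through the other parent.
- The cells may be responding to their mutant neighbors through altered signals, contacts or space. They would retain the gene, and the effect would probably track the extent or proximity of deletion.
- Cre itself, its insertion site or the genetic background may be responsible. Compare Cre-positive animals lacking floxed alleles with Cre-negative littermates, and backcross if the background is mixed.
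- Fixation, staining or sampling may differ between groups. Process age-matched and sex-matched littermates together, image equivalent regions with identical settings, and measure blind.
- If the cells express Cre but were considered negative for the gene, they may express it weakly and still need it. Even surviving a toxin driven from its locus does not exclude this, since they may make too little toxin to die. Check control animals by sensitive in situ hybridization, using knockout cells to define background.

Start by remeasuring existing material blind, treating each animal as one replicate and comparing within litters. If the difference holds, the most informative experiment is to detect the gene product alongside a marker for the affected cells. Loss in the altered cells, even from a low starting level, points to a direct effect of deletion, whereas retained expression with normal Cre-only controls favors an indirect effect. A reporter such as Ai14 helps map past Cre activity, but it can recombine more readily than your allele, so it cannot prove deletion. Likewise, a few contaminating target cells can give a deletion band in sorted samples, so use quantitative PCR.

If the result remains ambiguous, delete with an independent driver or local viral Cre. Reproducing the change in genetically intact neighbors would be good evidence of a real interaction between the populations.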